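Seeing poorly cut DNA from a thick slice of fixed tissue, you might blame a bad tube of enzyme. But in chromosome contact mapping, the same MboI that struggles in thick slices works at about 10 µm, possibly because it has less crosslinked tissue to cross. The general idea is that keeping a specimen sturdy can also keep your reagents out. Let's take that to a plant laboratory.

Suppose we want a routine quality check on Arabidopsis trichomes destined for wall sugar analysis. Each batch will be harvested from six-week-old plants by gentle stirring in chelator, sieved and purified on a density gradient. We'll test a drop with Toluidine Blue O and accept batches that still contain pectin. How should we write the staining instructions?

Notice that we are again preserving a structure and then asking a molecule to penetrate it. Whatever goes unreached will look absent. For enzyme, read dye, and for the thick slice, read the undamaged wall, which probably slows entry. Borrow the few minutes customary for sections and most trichomes will stay pale, so we'll throw away good batches.

We needn't slice anything, though, because here waiting works. Vortexed trichomes colour in five minutes, and stirred ones do so within an hour. So write this: mix 20 µL each of suspension and 0.02% dye, leave for at least an hour in the dark, and score pinkish purple walls. That shows presence, without excluding partial loss. Flag a batch as possibly depleted only if it stays pale and also stains weakly with Ruthenium Red.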